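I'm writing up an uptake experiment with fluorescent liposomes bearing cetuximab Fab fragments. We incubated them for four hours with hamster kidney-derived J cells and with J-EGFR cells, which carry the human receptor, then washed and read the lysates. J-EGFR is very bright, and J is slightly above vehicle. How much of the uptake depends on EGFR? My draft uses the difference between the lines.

That difference estimates only what human EGFR adds. Although cetuximab ignores mouse EGFR, J cells can give a blockable signal, around 1% of J-EGFR's, probably through hamster EGFR. This lacks genetic confirmation, and liposomes may differ, so measure it.

Preincubate both lines for an hour with free cetuximab and leave it in, titrating from 80 µg/mL until inhibition plateaus. Within each line, report unblocked minus blocked signal. Blocked J-EGFR cells are your background. Your J-EGFR estimate may barely move, but don't call J's signal nonspecific if blocking lowers it.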